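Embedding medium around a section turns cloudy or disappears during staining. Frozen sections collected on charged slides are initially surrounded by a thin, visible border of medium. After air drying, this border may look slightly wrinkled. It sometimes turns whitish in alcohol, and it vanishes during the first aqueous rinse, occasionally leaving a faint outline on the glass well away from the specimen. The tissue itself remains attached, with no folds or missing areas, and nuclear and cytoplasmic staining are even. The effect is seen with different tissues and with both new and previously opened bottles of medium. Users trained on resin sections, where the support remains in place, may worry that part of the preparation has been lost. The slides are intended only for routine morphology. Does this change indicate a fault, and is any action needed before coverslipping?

No, this is normal, and no extra action is needed before coverslipping. Frozen section embedding media such as OCT are water soluble and are meant to wash away. The border wrinkles as it dries, can turn white in alcohol as its polymers dehydrate and precipitate, and then dissolves in the first aqueous rinse.

Unlike resin, the medium only supports the tissue during freezing and cutting. Once the section is on the slide, it is held by its adhesion to the charged glass. Attached, complete tissue with even staining shows that nothing of value has been lost, and there is no reason to replace the medium.

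The faint outline is just a trace of residue where the border dried, and it is harmless that far from the specimen. Finish staining, then dehydrate, clear and coverslip as usual. If residue ever overlaps the tissue or causes patchy staining, extend the water rinse before haematoxylin to a minute or two.

For users trained on resin, it helps to add a line to the protocol saying that the border is expected to disappear.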